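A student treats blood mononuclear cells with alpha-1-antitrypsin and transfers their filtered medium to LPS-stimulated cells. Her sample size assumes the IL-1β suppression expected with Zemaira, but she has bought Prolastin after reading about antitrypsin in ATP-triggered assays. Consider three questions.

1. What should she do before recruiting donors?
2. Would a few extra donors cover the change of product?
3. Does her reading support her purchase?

1. She should measure free thiols fluorimetrically after buffer exchange, divide blank-corrected thiol molarity by protein molarity, and compare with an active lot. Evidence is limited, so she should also pilot her lot.
2. No, because the expected effect is roughly zero. Suppression follows free Cys232, which is plentiful in Zemaira, purified with a reducing step, and scarce in Prolastin. She needs thiol-rich material, with Prolastin as a comparator.
3. It does not. Oxidized antitrypsin is the active form against ATP-triggered release, whereas oxidation abolishes this filtrate effect.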